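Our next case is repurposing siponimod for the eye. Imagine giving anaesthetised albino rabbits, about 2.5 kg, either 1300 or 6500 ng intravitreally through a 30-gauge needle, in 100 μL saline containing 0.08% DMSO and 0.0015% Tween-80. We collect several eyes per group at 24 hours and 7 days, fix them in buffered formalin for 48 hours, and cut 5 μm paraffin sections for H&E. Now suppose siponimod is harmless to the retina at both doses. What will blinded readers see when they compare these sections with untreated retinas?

With the drug assumed harmless, any difference must come from the vehicle, injection or processing. Diluting 100 μL into roughly 1.5 mL of vitreous leaves about 0.005% DMSO and 0.0001% Tween-80. The DMSO is some twentyfold below the 0.1% routinely tolerated by cultured cells, and the Tween, at about 1 μg/mL, is far below membrane-disrupting levels. Even the undiluted bolus is mild, so vehicle injury is implausible.

The injection adds roughly 7% to the vitreous volume and raises pressure sharply, but this subsides over minutes to tens of minutes. Structural ischaemic injury generally requires perfusion to stop for something nearer an hour.

Formalin penetrates a whole globe fairly slowly, and fixation and paraffin processing commonly cause retinal separation and some vacuolation. These artefacts should affect untreated eyes equally, and the separation lacks the subretinal fluid and pigment epithelial reaction of a true detachment.

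Blinded readers should therefore find treated and untreated retinas indistinguishable at both doses and both times, with preserved layers, comparable thickness at matched locations, and no excess pyknosis, cell loss or inflammation. At most, a section through the entry site may show a small needle track.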